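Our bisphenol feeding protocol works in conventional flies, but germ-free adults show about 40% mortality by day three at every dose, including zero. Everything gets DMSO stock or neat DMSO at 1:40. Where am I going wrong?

The likeliest culprit is the DMSO. A 1:40 dilution is 2.5%, which can kill germ-free adults even when conventional flies tolerate it, and your zero dose contains it too. Make the stocks ten times stronger, check they dissolve fully, and add them at 1:400, giving 0.25% throughout. Rerun conventional flies at that level too, with vehicle and solvent-free controls for each group.

Tolerance on your food may differ, so first keep germ-free adults on 0, 0.25 and 2.5% DMSO for your full assay length, with three vials each.

1. If only the 2.5% group dies, it's the solvent. If 0.25% also hurts, try 0.1% or ethanol.
2. If all groups die, check whether autoclaving has left the food dry or sticky, and test conventional flies on that batch.
3. If the food is fine, suspect weak or contaminated flies. Give larvae more yeast, rinse bleached embryos thoroughly, and plate adult homogenates.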